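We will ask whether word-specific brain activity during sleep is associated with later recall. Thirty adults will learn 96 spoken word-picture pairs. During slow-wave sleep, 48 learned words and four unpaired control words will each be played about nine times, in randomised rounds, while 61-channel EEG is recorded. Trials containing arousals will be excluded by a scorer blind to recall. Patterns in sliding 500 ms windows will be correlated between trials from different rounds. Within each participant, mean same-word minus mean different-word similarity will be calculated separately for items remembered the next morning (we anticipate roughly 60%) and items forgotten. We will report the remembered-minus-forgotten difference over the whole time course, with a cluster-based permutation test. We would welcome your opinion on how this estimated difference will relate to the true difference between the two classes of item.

I start with what the measure responds to, which is any scalp pattern that repeats more for one word than across words. Responses shared by all sounds, such as K-complexes, raise both similarities and largely subtract out. With no word-specific activity, the expected score is zero in both classes. Comparing across randomised rounds also keeps slow drift from systematically favouring same-word pairs.

I wonder first about the unequal classes, roughly 29 remembered and 19 forgotten words per person. That would matter if the statistic grew or shrank with the number of trials, as correlations between averaged responses do. Here, single-trial correlations are averaged, so the number of pairs changes precision without changing the expected value. Nine presentations give 36 pairs per word, or roughly 1,000 against 700 same-word pairs before exclusions. These are not independent, but the consequence is simply a noisier forgotten mean.

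Then I consider acoustics. Each recording evokes its own auditory response, so same-word similarity could be positive with no memory reactivation at all. However, that contribution appears in both classes. To produce a difference, remembered words would have to be consistently more acoustically distinctive, and I see little reason to expect much of that when recall depends on learning a picture pairing. Even then, it would be a real difference between the classes, affecting the explanation more than the estimate.

I expect the estimated difference to be approximately unbiased, scattering around the true remembered-minus-forgotten difference in EEG similarity, and around zero if there is none. The 60:40 split costs a little precision, and reporting the whole time course avoids the inflation that comes from quoting only a selected peak or significant cluster. The analysis suits the association you are asking about as it stands.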